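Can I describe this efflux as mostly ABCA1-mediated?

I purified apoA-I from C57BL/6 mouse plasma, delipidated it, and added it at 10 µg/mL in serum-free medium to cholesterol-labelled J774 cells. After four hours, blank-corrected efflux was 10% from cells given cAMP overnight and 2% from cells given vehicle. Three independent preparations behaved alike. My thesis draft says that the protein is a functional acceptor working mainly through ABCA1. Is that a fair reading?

Numbers like these arise because cAMP raises ABCA1 expression in J774 cells, and ABCA1 then transfers phospholipid and cholesterol to lipid-free apoA-I. The bare protein is a poor acceptor by other routes, so efflux stays low until the transporter is induced.

The mouse origin would matter if you were adding apoB-depleted serum. That contains mature HDL, which keeps total efflux high through other pathways. A tentative expectation there is that ABCA1 accounts for only about 1 point of a 10-12% total, far less than work with human serum would suggest. You added purified, delipidated protein, however, so your wells received no mature HDL and that expectation does not apply.

Your reading is fair. Subtract as usual: 10% minus 2% gives 8 percentage points of cAMP-inducible efflux, or four fifths of the stimulated total. The fivefold rise also shows that induction worked. Give both totals, identify their difference as your proxy for ABCA1, and show its variation across the three preparations. The sentence in your thesis can stay.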